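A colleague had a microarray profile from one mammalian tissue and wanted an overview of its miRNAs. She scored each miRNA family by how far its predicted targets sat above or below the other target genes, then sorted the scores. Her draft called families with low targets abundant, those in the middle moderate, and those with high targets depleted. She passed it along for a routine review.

The first label is a reasonable prediction, but the other two should be merged. Within a single profile, high targets do not mark a detectably scarcer miRNA than middling targets do. The middle group probably already includes many miRNAs too rare to repress anything measurably. High target sets also tend toward longer, GC-poorer 3′UTRs, a possible though unproven explanation for their level. She should test only for downward shifts, describe every remaining family as showing no detected repression, and compare 3′UTR length and GC content across her three groups.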